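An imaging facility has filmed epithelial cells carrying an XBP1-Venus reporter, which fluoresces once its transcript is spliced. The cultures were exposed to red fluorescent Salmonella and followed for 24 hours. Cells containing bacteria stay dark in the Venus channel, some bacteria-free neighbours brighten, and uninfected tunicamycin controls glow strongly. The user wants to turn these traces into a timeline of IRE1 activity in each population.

A cell glows only after IRE1 has cut the reporter RNA, the ligase RTCB has sealed it, and ribosomes have translated it. Brightness shows that the whole chain worked, but darkness cannot identify which link failed. Cells harbouring Salmonella can lose RTCB, whereas neighbours exposed only to their medium can keep it and splice. The tunicamycin control contains no bacteria, so it cannot reveal this difference.

IRE1 also has an output that bypasses the chain entirely. Once phosphorylated, it signals through TRAF2 to JNK. The dark cells could thus contain active IRE1, and the timeline has to be built from the protein itself.

1. Prepare parallel infected and mock dishes for 1, 4, 8 and 22 hours. Keep the first harvest, when phosphorylation may be strongest. Where practical, sort red cells from bystanders.
2. Extract RNA, and extract protein with phosphatase inhibitors.
3. Immunoblot IRE1 phosphorylated at Ser724 and total IRE1, confirming the band by knockdown. Divide each population's phospho/total ratio by that of mock from the same hour. Derive a cutoff from replicate variation.
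4. Measure RTCB protein, endogenous XBP1 splicing and phospho/total JNK in those samples.
5. Establish whether JNK depends on IRE1 by comparing independent siRNAs, 0.5 µM KIRA6 and 25 µM 4µ8C. Kinase signalling should yield to the first two and survive 4µ8C, which blocks the RNase. KIRA6 cannot settle this alone, since it also suppresses the RNase and has other targets.
6. Plot phosphorylation and splicing as separate timelines. A reproducible phosphorylation increase means active IRE1, and IRE1-dependent splicing means active RNase. Two flat readouts with sound controls mean no detectable activation. Darkness without a blot means undetermined.

The evidence for this mismatch comes from one epithelial model, other groups' findings vary, and RTCB has not been proved responsible. Test your line by filming infected wells after adding tunicamycin to see whether red cells can brighten at all.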